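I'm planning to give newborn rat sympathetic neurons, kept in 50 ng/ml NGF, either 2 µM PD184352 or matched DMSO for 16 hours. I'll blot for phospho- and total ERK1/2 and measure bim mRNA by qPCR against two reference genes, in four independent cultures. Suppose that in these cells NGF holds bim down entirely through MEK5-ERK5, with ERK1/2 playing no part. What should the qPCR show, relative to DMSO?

Bim mRNA should be essentially unchanged, at about onefold relative to DMSO, with the usual scatter among your four cultures.

PD184352 inhibits MEK1/2, so phospho-ERK1/2 should fall sharply while total ERK1/2 stays steady. On your assumption, though, that branch has no say over bim. NGF is still present and still signalling through MEK5 and ERK5, so the repression stays in place.

MEK5 is a close relative of MEK1/2, so could the drug hit it too and release bim? That would require substantial MEK5 inhibition at your dose. PD184352 shuts down ERK1/2 activation in cells at around 1 µM or below, whereas blocking ERK5 activation takes roughly 10 µM or more. It is more discriminating here than U0126 or PD98059 at their usual working concentrations. At 2 µM, ERK5 signalling should be largely intact, and because inhibition is reversible, it shouldn't build up progressively over 16 hours.

So expect flat bim alongside a strongly suppressed phospho-ERK1/2 band, with the blot confirming that the drug worked.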